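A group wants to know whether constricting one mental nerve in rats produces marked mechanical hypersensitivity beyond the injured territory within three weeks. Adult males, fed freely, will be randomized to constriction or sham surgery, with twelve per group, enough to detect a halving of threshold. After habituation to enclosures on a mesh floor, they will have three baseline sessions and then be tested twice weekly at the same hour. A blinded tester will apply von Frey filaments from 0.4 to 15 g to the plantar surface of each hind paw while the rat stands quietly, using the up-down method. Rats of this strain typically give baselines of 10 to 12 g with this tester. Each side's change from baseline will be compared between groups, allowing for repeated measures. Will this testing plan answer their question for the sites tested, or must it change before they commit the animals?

The mental nerve supplies the chin and lower lip, so the hind paws lie unambiguously outside its territory. A threshold change there could not be attributed to overlap with neighbouring injured fibres, and the surgery does not directly damage the nerves needed to withdraw the foot. Testing both paws also allows a one-sided effect to show.

The filament range matters because baselines of 10 to 12 g sit fairly near the 15 g limit. That would be a weakness in a study of reduced sensitivity, but the effect sought here runs downward. A halving gives 5 to 6 g, with several filaments on either side and ample room above the 0.4 g floor. Freely fed males will grow over three weeks, and their thresholds may drift upward. Some sham values could then reach the cutoff, slightly understating the group difference, but this would not conceal a marked fall in the injured animals.

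Repeated testing, anaesthesia and wound pain could each shift thresholds without any contribution from the constriction. Randomized shams share those exposures, and the analysis compares change between groups. Habituation, three baselines and a fixed testing hour limit noise, while blinding guards against generous scoring of ambiguous withdrawals. A sore lip could reduce feeding, but a modest weight difference is an unlikely cause of a halved threshold, and testing only during quiet standing limits the influence of posture and movement.

A negative result would be harder to trust if the schedule could easily miss the effect. Twice-weekly sessions should catch any sustained change within three weeks, and the groups are sized for the magnitude in question. Subtle, fleeting or later hypersensitivity might escape detection, as might changes elsewhere on the face, but the stated question for these sites does not depend on them.

None of these concerns justifies extra animals or procedures. The plan can be expected, with good confidence, to show whether marked hypersensitivity develops at the hind paws, and the group should proceed unchanged.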